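A tube of protein dimers, freshly separated from single molecules, can become a mixture again after a few days in the refrigerator, and may stop crystallising. The separation fixed nothing permanently. Any sample still able to change reports its waiting time as well as its starting state.

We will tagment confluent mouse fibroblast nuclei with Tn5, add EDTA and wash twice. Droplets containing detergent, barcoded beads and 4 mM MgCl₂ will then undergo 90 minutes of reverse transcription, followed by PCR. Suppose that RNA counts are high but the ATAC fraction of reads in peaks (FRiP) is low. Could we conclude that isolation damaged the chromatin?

Our washes, like that separation, precede a wait in which change remains possible. Here the agents are probably residual Tn5, cutting released DNA once magnesium returns, and free adapters priming amplification. Their background would mimic damaged chromatin, so the conclusion does not follow.

The protein can be used immediately, but reverse transcription needs time. It also yields more at 4 mM MgCl₂ than at 2 mM, although FRiP suffers. Keep 4 mM and include 1 µM unamplifiable decoy DNA plus 0.5 µM 3′-blocked adapter-complementary oligonucleotide, which recover most of that FRiP without sacrificing RNA. Run the same nuclei with and without them, beside a 2 mM control, and revisit isolation if FRiP stays low throughout.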